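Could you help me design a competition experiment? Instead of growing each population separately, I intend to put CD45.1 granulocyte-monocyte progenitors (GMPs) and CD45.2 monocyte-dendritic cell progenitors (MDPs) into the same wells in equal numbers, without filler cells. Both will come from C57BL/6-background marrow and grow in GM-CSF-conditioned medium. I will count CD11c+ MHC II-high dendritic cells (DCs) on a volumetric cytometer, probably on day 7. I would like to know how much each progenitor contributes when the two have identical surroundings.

Seed a second set of wells and keep it until day 21. MDP-derived DCs peak within a week, but GMP-derived DCs peak after the second week, and that gap persists in a shared well and without fillers. A single count on day 7 would catch the MDPs near their best and make productive GMPs look like weak competitors. Moving it to day 9 would still miss the GMP peak.

Set up both sets from the same sort, and replace half the medium with fresh GM-CSF medium every three to four days. Harvest one set on day 7 and the other on day 21, which is a workable late point although the precise peak day isn't established.

At each harvest, record the absolute number of live DCs carrying each CD45 allele. Assign origin by that marker rather than by CD32b, since MDP-derived DCs appear to be CD32b-positive too by day 21.

For any comparison of phenotype, use cells from the same harvest, so that culture age is matched. Report each progenitor's contribution on both days.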